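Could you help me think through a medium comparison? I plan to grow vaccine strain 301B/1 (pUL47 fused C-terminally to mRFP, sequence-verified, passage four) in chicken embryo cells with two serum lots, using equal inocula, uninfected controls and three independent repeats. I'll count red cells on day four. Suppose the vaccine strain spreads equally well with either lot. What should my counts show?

On day four, the number of red cells mainly reflects how many infectious centres you seeded and how far each has expanded. Because 301B/1 is strongly cell-associated, that expansion happens from cell to cell, and you should see clusters of fluorescent cells within the monolayer. Equal inocula should start similar numbers of clusters, and equal spread should bring them to similar sizes.

Could the mRFP distort the comparison? A bulky addition to a tegument protein might slow the virus somewhat, which would matter if you wanted the absolute growth rate of the untagged vaccine. Here, though, the same tagged stock goes into both sera, so any cost of the tag lowers both counts together. To create a difference, the tag would have to make the virus sensitive to something present in only one lot, and nothing in your setup suggests that.

Your uninfected wells will set the background threshold for each serum. Absolute counts may shift between repeats as cell preparations and inoculum viability vary, so compare the lots within each repeat and then summarize the three ratios.

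You should see about the same number of red cells with both serum lots, clearly above the uninfected controls, with a ratio near one and no consistent winner across the repeats.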